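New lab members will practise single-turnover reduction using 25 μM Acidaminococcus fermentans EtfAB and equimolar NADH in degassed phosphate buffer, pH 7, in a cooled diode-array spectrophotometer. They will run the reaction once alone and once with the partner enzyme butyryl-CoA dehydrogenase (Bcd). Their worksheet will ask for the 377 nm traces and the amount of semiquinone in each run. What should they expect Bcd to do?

Expect more semiquinone with Bcd, roughly one per EtfAB, but very little movement at 377 nm. Weaker absorbance by the bound radical is probably part of the explanation, so worksheet values fitted from free-protein spectra could be too low.

1. Add dithionite to anaerobic EtfAB until the 377 nm peak stops growing. This supplies radical without the NADH reaction.
2. Combine it with Bcd and compare the result with the two separate spectra added together at matching concentrations. This tests the assumption behind fitting. A shortfall of around 5% can appear within milliseconds.
3. Do the same with oxidized EtfAB, to learn whether any change is specific to the radical.
4. After a mismatch or a flat reaction trace, freeze endpoints from both runs for electron paramagnetic resonance. Measure at 130 K with the same nonsaturating settings, so that signal tracks radical concentration.
5. Read double integrals against 5, 10, 20, 40 and 80 μM dithionite-titrated semiquinone standards, then divide by the EtfAB concentration to obtain yields.
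6. Repeat both runs, because the size of the increase is uncertain, and enter the averaged counts on the worksheet.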